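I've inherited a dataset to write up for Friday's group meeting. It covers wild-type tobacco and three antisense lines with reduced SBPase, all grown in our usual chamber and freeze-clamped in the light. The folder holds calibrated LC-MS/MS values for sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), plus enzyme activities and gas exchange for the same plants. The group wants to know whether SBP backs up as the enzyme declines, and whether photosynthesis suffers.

I should calculate SBP:S7P directly from the totals and get on with the comparison. I would hesitate if these were maize or cassava leaves, where much of the measured SBP can fail to take up carbon from ¹³CO₂. That signal, whether a sequestered pool or a compound mimicking SBP, inflates the ratio however good the standards are. I'd then need the fraction that labels, or an argument that didn't rest on SBP. But these plants are tobacco, which hasn't shown that behaviour, so I have no reason to hold up the analysis for a labelling run.

I'll work out one ratio per plant, summarise each line with its uncertainty, and plot the ratios against measured SBPase activity. I'll also plot the two metabolites separately, since falling S7P could raise the ratio without any build-up of SBP.

A rising ratio would suggest a shifted balance at that step. Whether photosynthesis suffers is a question for the gas exchange, so my last figure will show assimilation against enzyme activity at matched light and CO₂.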